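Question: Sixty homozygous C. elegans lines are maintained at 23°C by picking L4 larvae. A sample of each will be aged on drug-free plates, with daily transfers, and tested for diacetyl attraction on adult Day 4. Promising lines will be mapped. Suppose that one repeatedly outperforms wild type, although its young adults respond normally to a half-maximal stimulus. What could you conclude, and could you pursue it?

Model answer: The line retains the response better with age. Lifespan and reproductive span would show whether aging is delayed generally.

Scoring a trait late and then wanting descendants can lose discoveries, because the chosen individuals may scarcely breed. This is why screens that propagate Day 4 hermaphrodites should combine young males with transient FUdR, 25 µM from 48 to 72 hours after egg preparation, which can yield more progeny than males alone.

That loss requires the aged animals to be the parents. Here each genotype continues in a stock passed on through larvae, and the tested worms need never reproduce. Their fertility has no bearing on which lines survive. Keep the drug-free procedure, and set up mapping crosses with young animals from the stock.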